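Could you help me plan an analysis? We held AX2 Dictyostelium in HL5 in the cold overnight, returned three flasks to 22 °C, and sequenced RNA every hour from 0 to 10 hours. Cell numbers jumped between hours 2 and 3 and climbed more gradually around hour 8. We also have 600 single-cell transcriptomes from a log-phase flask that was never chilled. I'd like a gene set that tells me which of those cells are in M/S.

In a series like yours, M/S transcripts peak before cells visibly divide, and the program of unperturbed cells shows up mainly ahead of the second division. Your first wave is sharper but reproduces that program poorly, and growth genes are already peaking by hour 3. Comparing hours 2–4 with 6–8 could therefore give you a backward signature. Here is what I would do.

1. Provisionally use hours 5–7 as M/S and hour 3 as the G2 reference, leaving out hours 0–2. This choice matters most.

2. For every adequately detected gene, divide each hour's normalized expression by the sum over all hours and multiply by 100. Keep genes whose maximum is more than 1.5 median absolute deviations above their median, and group them by peak hour.

3. Cluster your 600 cells without reference to the time course and take markers with AUC above 0.8. Look for a cytokinesis cluster and another rich in translation and oxidative phosphorylation.

4. Run a hypergeometric test of each marker set against each hourly group, with genes measured in both datasets as background. Move your windows if the overlaps call for it. Don't rely on annotation alone, since hour 1 looks mitotic while containing few of the normal M/S markers.

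5. Retain genes that peak in the final M/S window and are significantly higher there than in the reference across your flasks. Score your cells with these.

The score should climb before the second division and drop afterward, and ribosomal genes should not dominate the list. Roughly 30% of cells may score high, probably because late G2 is included. Glucose-deprived cells can also score high while apparently stalled.

The timings rest on little data, cold shock is only the likely cause of the odd first cycle, and the contrast has not been benchmarked as a classifier. Your clusters helped choose the windows, so use a PCNA reporter for independent confirmation.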